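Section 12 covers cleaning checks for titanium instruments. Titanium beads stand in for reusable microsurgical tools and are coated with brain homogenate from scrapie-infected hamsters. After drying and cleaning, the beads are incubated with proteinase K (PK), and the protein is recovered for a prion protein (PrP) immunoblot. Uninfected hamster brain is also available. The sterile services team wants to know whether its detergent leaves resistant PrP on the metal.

The usual approach accepts only bands that drop 6–8 kDa after digestion, but this can score contaminated metal as clean. PrP dried onto stainless steel and digested in place can survive as weaker bands that have not moved. That evidence is qualitative and limited to one mouse-adapted strain, so use the controls below to learn how hamster PrP behaves on titanium.

1. Coat separate beads with infected and uninfected homogenate, then dry and wash them identically. The uninfected beads are the essential control, because they reveal whether binding alone protects normal PrP.
2. Treat portions with detergent, water or sodium hydroxide, so that the detergent can be compared with both a simple rinse and a harsh treatment.
3. Set up all beads and both free homogenates with and without PK. Begin with 25 µg/mL for 30 minutes at 37°C, shaking so that the beads stay suspended.
4. Add reducing sample buffer straight to each digest to keep any released fragments. Heat at 95°C for 10 minutes and load equal bead equivalents of supernatant, handling it as infectious.
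5. Use a core antibody that recognizes hamster PrP. Inspect both 25–35 and 19–30 kDa, since surviving protein could lie in either region.
6. Verify that both water-treated bead types give clear signal without PK, because the loss of a barely visible band means little.
7. Verify that PK clears uninfected beads and uninfected homogenate and shifts infected homogenate, which demonstrates effective digestion. If uninfected beads retain signal, titrate PK until they clear.
8. Once these controls pass, count any PrP persisting on infected beads as resistant, shifted or not. Set no fixed intensity ratio, because some fading is expected.
9. Report blank lanes as having no detectable resistant PrP. Seeding activity can be checked by real-time quaking-induced conversion, but loss of infectivity requires a bioassay.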